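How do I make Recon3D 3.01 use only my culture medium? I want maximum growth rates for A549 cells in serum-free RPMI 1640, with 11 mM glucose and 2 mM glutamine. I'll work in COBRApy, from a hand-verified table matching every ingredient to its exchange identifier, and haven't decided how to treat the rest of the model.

Mismatched identifiers are the commonest fear, and your table takes care of those. The catch lies in the word "only". Strict boundaries require an unbroken path from the medium to every biomass ingredient, including any symbolic ones, whereas permissive defaults let a model run with those paths unfinished.

RPMI supplies no fatty acids, and here the path breaks between the acyl-CoAs the model makes and the symbols Rtotal, Rtotal2 and Rtotal3 in its phospholipids. A strict setup will thus report no growth, however much glucose you offer.

Recon3D 3.01 lacks that conversion and ships with a triglyceride source that hides it, so restrict and repair together. Close sinks, demands and uptake of everything but RPMI components and oxygen. In the cytosol, add stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, then join Rtotal-CoA reversibly to Rtotal2-CoA and Rtotal3-CoA. Probe each donor with a temporary demand, because an unmakeable one, such as linoleoyl-CoA, disables the whole reaction. Accept the patch when the model grows on RPMI but gives no ATP or carbon with every uptake closed.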